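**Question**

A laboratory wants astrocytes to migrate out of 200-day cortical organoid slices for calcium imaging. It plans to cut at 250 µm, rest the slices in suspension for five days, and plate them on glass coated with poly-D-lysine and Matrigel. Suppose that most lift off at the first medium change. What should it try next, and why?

**Model answer**

Age would be the common suspect, but organoids older than these can yield slices that attach and sprout. More telling is the interval before the tissue is asked to perform. A physiological state acquired beforehand can persist under perfectly good assay conditions. Cultured visceral fat from a fasted rat, for example, appears deaf to angiotensin II, probably because a signalling protein has become scarce.

Here the relevant history is five days of floating, which can leave slices unable to grip coated glass. Healing of the cut surface is an untested explanation. The laboratory risks discarding a sound coating and usable organoids.

It should keep the coating and remove the delay. Organoids should remain intact until plating day, and slices should recover for just 1–3 hours before going onto glass. Necrotic centres are tolerable, because they tend to fall out, leaving living rings. Those should stay put at the two-day medium change and shed cells within about four days.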